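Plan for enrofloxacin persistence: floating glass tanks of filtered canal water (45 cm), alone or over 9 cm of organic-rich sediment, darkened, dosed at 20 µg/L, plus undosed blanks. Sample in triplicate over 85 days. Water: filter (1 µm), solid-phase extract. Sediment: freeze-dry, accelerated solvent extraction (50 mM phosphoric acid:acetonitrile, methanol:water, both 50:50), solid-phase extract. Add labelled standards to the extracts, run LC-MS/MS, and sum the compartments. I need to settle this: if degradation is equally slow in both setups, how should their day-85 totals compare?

Enrofloxacin binds clays, metal oxides and organic matter tightly through cation exchange and metal complexation. With partition coefficients of roughly thousands of L/kg, even the top centimetre of sediment could take up most of the dose. These solvents will probably release only part, especially after ageing. Standards added to extracts correct for cleanup losses and ion suppression, but cannot account for drug left on the solids.

Day-85 totals should therefore be lower with sediment, possibly much lower, despite equal degradation.

Measure recovery from spiked sterile sediment aged in parallel, add standards before extraction, and try a magnesium nitrate/ammonia extractant. Until then, record the shortfall as degraded or unextracted.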